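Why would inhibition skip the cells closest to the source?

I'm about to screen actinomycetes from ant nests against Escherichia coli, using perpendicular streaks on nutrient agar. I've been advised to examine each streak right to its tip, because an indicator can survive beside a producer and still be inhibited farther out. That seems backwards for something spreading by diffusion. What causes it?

The cause is unsettled. The pattern itself is real: on ISP7, a Klebsiella pneumoniae reference strain grows beside some cave Streptomyces and is inhibited farther away. One possibility is an Eagle effect, where an antibiotic works better when more dilute. Another is that the producer protects its neighbours, perhaps by altering pH or nutrients.

For your organisms, don't assume it is either present or absent. Checking only the gap would miss it under both explanations, so compare complete streaks against a nutrient agar plate carrying an inactive isolate, and score distant inhibition as a hit.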